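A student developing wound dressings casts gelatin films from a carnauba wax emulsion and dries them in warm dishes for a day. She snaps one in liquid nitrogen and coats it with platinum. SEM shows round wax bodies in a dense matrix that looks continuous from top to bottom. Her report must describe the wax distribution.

**What could a quick verdict of "dispersed" miss?** It could miss wax concentrated at both faces, including the underside. Globules prove only that some stayed inside.

**Why might SEM overlook this?** Coated fractures mainly reveal topography, so chemically different zones can appear continuous. How often this happens is uncertain.

**How should she decide?** She should recast with Sudan III in the wax, compare cross-sections with a wax-free film by light microscopy, and scan each face by SEM. Colored bands plus globules mean partial stratification. "Dispersed" requires color throughout and surfaces that agree.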